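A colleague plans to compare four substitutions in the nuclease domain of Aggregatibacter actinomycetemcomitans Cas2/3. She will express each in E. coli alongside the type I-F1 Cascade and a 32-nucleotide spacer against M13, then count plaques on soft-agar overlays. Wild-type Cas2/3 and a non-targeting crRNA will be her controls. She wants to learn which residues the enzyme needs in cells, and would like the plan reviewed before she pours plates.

As planned, all four mutants could look functional even if none can cut. This Cascade suppresses M13 plaques without Cas2/3, through an effect that depends on binding its target. A non-targeting crRNA abolishes that binding along with degradation, so it cannot reveal the problem.

She should measure plasmid transformation, where efficient interference takes the whole system. Cascade still has a substantial effect there, and the design must account for it.

1. Prepare six BL21-AI strains with the same Cascade and crRNA. Four carry the mutants, one carries wild-type Cas2/3, and one carries the empty vector. The last is the crucial addition, because it shows what an enzyme-free background achieves.

2. Clone the matching target, with a functional PAM, into pUC19. Use pUC19 without the target for comparison.

3. Induce all strains identically. A workable condition is 0.1 mM IPTG with 0.2% arabinose.

4. Transform each strain separately with known amounts of both plasmids, in triplicate, and count colonies on selective plates.

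5. Convert the counts to colonies per microgram. Divide the non-target value by the target value to obtain interference.

6. Compare the empty-vector and wild-type strains. The distance between them is the usable range, and it must be clearly larger than the variation among replicates.

7. Place each mutant within that range, counting only interference above the empty-vector strain as the work of Cas2/3. That increment most likely comes from degradation.

She should not replace the empty-vector strain with a target mismatched at positions 27–32 from the PAM. Such a target retains binding affinity and escapes cleavage in vitro, but its shorter R-loop may understate the effect of binding in cells.

She should then report mutants level with wild type as retaining function, those in between as impaired, and those level with empty vector as contributing no detectable interference.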